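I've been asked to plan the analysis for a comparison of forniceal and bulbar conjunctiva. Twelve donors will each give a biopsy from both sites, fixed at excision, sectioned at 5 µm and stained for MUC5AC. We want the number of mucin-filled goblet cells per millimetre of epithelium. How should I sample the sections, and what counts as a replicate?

This is one look at a standing population, which makes me pause, because things that linger can pass for things newly made. Paired sister astrocytes in mouse cortex stay plentiful after division fades, probably in part because some never separate. Cultured conjunctival outgrowths similarly keep their MUC5AC staining after its mRNA has gone, so production there needs following over time.

That error requires someone to turn an amount into a rate. Our quantity is the number of filled cells in the tissue at excision, which is just what ordinary histology measures. A cell belongs in the count whenever its mucin was made.

I'll use the stain as planned. I'll code the slides, count five well-spaced sections per biopsy, and divide by epithelial length. Then I'll average within each biopsy and analyse the twelve paired differences, with the donor as the replicate.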